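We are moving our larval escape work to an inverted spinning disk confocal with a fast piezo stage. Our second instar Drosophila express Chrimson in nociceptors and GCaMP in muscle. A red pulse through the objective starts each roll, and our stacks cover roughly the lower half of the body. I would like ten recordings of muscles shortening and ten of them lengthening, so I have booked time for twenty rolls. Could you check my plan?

A quick average of those twenty rolls would pass for a full cycle while describing mostly contraction. Larvae roll toward nociceptive input, and your pulse probably excites the lower nociceptors most. Expect the muscles facing the lens to be shortening into the C-bend about four times in five. Relaxation then happens above your stack, leaving you only three or four lengthening views.

Keep the present trigger for shortening. For ten lengthening views, book about sixty rolls, or move Chrimson to the downstream Goro command neurons, whose activation can give either view.

Aim for about 60 frames per second. Label each roll's visible phase separately from its direction, because directions can balance while phases do not. Report those counts before exclusions, analyze the two views apart, and take onsets only from contracting views in which a muscle both brightens and shortens.

The ratio rests on a single preparation, and the light-gradient explanation is unproven. Tally phases during your first session on the spinning disk and adjust the booking accordingly.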